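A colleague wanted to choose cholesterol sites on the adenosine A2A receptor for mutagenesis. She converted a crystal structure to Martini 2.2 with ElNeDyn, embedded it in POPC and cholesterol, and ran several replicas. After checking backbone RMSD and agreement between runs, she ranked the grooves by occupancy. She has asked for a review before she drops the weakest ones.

This ranking could discard a real site. ElNeDyn ties together backbone beads, so an inward-facing side chain can swing into the bilayer and alter cholesterol binding in every replica while RMSD looks normal. She should track each bulky groove residue's distance to the core and compare it with the mapped crystal structure. Where one turns outward although experimental structures and atomistic runs keep it inward, she should restore it, restrain that internal distance throughout equilibration and production, and rank again. Residues that stay put, or also move atomistically, should remain free.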